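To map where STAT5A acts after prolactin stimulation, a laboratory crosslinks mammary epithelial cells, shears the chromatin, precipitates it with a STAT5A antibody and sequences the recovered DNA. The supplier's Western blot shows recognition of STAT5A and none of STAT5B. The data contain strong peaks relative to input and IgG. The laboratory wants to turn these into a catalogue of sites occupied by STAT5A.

A peak arises when an antibody collects a protein attached to that stretch of DNA. Sequencing does not record which protein it was, so, roughly:

Signal = background + DNA captured through STAT5A + DNA captured through STAT5B.

IgG estimates the first term. A blot of denatured proteins cannot eliminate the third, because selectivity may differ in chromatin. To expose that term, remove the second by repeating the precipitation identically in STAT5A-knockout cells.

Blot input, IgG and precipitate from both genotypes with selective antibodies for each paralog, even if the input shows no STAT5B. Finding STAT5B in the wild-type precipitate alone is ambiguous, because the two form heterodimers.

If a peak and precipitated STAT5B vanish while STAT5B remains in the knockout input, that peak depends on STAT5A. If both persist above IgG, the antibody cross-reacts and the site's occupant is unresolved. Compare inputs too, since increased STAT5B could exaggerate the effect. Settle unresolved sites with a knockout-validated antibody or with each paralog tagged separately at comparable expression.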